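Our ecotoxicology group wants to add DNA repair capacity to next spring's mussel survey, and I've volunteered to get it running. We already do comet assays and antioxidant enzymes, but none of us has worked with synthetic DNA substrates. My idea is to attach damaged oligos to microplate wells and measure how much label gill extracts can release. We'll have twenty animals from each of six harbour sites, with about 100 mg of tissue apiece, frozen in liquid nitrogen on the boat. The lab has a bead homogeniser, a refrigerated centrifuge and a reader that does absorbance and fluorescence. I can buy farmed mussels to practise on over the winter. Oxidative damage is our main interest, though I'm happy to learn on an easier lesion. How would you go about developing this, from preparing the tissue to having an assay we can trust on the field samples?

I'd learn on uracil, then move to 8-oxoguanine paired with C. Order HPLC-purified 30-mers with a central lesion, and biotin and fluorescein at opposite ends of that strand, plus lesion-free controls. Anneal with excess complement and bind about 1 pmol per well to black streptavidin plates. Establish standard curves with purified UDG and Fpg.

Homogenise 50 mg of gill in short, chilled bursts in 250 µl of 25 mM HEPES pH 7.5, 300 mM KCl, 2 mM EDTA, 1 mM DTT, 10% glycerol and protease inhibitors. Spin at 15,000 g for 20 minutes and store aliquots at −80 °C.

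Include herring sperm DNA in samples and standards, starting at 1 µg/ml, because DNA-binding proteins in extracts may otherwise cover the substrate and hide activity. Gill may need more or none, so titrate it at your highest protein load and keep the lowest amount that gives maximal cleavage without affecting the standards.

Try 1 to 20 µg protein at 20 °C, diluted to 75 mM salt, keeping EDTA to suppress nucleases. Allow an hour for uracil and several for 8-oxoguanine. Cleave abasic sites with 0.1 M NaOH, checking that intact substrate stays bound, then read the released label at pH 8 and subtract lesion-free release. If 8-oxoguanine activity is too weak, use a comet-based repair assay.

Use farmed mussels to establish the linear range, stability after freezing and between-day variation, aiming below 15 to 20%. Freeze a large pooled reference for every plate. In spring, run triplicates with sites mixed across plates, and record size, spawning state and water temperature, which can confound site differences.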